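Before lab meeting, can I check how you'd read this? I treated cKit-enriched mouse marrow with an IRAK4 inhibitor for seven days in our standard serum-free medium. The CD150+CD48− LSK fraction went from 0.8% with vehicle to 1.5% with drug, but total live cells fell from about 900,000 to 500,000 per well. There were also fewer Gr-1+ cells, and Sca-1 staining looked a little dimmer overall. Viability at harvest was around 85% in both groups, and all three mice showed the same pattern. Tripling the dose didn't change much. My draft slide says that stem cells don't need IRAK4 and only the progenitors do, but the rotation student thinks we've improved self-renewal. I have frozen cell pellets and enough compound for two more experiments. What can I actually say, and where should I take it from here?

Neither claim is established. You have about 7,200 phenotypic HSCs per well with vehicle and 7,500 with drug, so the enrichment reflects fewer other cells. I'd title the slide "IRAK4 inhibitor reduces total output while phenotypic HSC numbers are maintained in this medium."

- Check your gates first, since dimmer Sca-1 may reflect reduced inflammatory signalling and distort the count. Use the pellets for NF-κB target transcripts, allowing for the changed cell mix.
- Next, treat sorted HSCs and progenitors separately, adding EPCR staining and counting beads. Confirm inhibition with a brief IL-1β challenge, because a dose plateau doesn't prove it. If your medium contains albumin, also titrate in albumin-free polyvinyl alcohol (PVA) medium. Albumin cultures accumulate inflammatory cytokines that may hide an HSC requirement even at higher doses, though that's uncertain for IRAK4.
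- Spend the last experiment on competitive transplants of equal well fractions, followed for sixteen weeks. Self-renewal needs secondary transplants, and dispensability needs a knockout, since IRAK4 also acts as a scaffold.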